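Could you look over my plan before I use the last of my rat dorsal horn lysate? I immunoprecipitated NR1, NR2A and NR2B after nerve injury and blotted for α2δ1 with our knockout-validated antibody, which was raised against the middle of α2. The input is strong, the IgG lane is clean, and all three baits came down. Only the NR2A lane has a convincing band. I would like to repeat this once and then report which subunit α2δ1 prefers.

Spend that lysate on antibodies to separate epitopes. Your antibody could recognize α2δ1 in the input and with NR2A while missing the pool bound to other subunits, and knockout validation cannot exclude that. The empty NR1 lane is a warning, because assembled NR2A receptors contain NR1.

1. Divide each reduced eluate among three blots, each with input and IgG controls. Use gradient gels and 0.2 µm PVDF to retain the small δ1 chain.
2. Probe one for the α2 N terminus, one for δ1 and one with your current antibody. Choose secondaries that avoid comigrating IgG chains.
3. Call a subunit associated when both new probes reproducibly exceed IgG, whatever the internal antibody shows. A negative call requires good bait capture and three negative probes.
4. Divide the unsaturated internal signal by the N-terminal signal. If this ratio differs among baits, reload to match N-terminal signals and see whether the difference persists.

Different glycosylation might explain such a gap, but the evidence is thin. It would gain support if PNGase F digestion restored your missing bands.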